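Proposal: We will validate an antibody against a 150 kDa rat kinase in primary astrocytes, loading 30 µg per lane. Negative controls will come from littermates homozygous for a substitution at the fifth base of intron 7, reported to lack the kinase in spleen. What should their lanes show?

Review: Your zero rests on a slight alteration, assessed under different conditions. Such measures often suppress a process incompletely. Azide at doses that preserve solutions leaves established bacterial biofilms active, possibly because they are more tolerant, so supposedly paused cells still respond.

Your substitution likewise may only hamper splicing, and it spares all the coding exons. If astrocytes make some kinase, you could reject a good antibody as nonspecific.

For this allele that is a suspicion, but the mouse splice mutant Atchoum, reported to lack GCN2 in macrophages, does make it in fibroblasts. Plan for a band, possibly faint, until you have run wild-type, mutant and validated deletion astrocytes on one membrane. Signal in all three would suggest cross-reactivity. Signal in only the first two would indicate surviving kinase, in which case make the deletion your control.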